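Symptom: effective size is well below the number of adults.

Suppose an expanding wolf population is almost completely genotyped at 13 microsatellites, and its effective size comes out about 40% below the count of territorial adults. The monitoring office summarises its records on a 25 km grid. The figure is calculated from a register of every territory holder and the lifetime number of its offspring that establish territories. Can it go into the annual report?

A hasty diagnosis would blame the 25 km grid and revise a sound figure upward. The suspicion comes from a real effect. When effective size is estimated from sibling frequencies in densely sampled wolves, widening the distance for removing close kin from 10 to 25 km lowers the result by roughly 40%. Those analyses should prune only within about one home range.

This figure comes from a complete register of reproduction. No animal is removed for being near a relative, no sibling frequency is estimated, and the grid does not enter the arithmetic. It is the demographic effective size, and the usual reading applies: it falls below the adult count because some territory holders leave many more successful offspring than others.

Complete the calculation in the normal way.

1. Count the territorial adults at the end of the reporting period, and call this N. Include related neighbours like any other adults.

2. From the completed life histories, list each adult's lifetime number of offspring that established territories. Enter zero for adults that left none.

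3. Calculate the mean of those numbers, k, and their variance, V.

4. Calculate Ne = (kN − 1)/(k − 1 + V/k). For illustration, if N were 100, k were 2 and V were 4.6, Ne would be 199/3.3, or about 60. Unequal reproductive success alone would account for the whole gap.

5. Present N, k and V with the result, and state the period they cover, so that readers can follow how the adult count leads to the effective size.

Enter the value in the annual report as calculated, under the heading of demographic effective population size, and explain the gap as the result of variation in lifetime reproductive success.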